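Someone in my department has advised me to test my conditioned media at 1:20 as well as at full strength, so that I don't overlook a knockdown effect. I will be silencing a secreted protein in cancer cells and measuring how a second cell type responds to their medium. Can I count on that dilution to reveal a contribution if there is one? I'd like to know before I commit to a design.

No, you can't count on that particular ratio, but you should follow the advice. It works for IL-8 in U87 glioblastoma medium applied to brain endothelial cells. There, at 1:20, knockdown lessens permeability, keeps VE-cadherin at the junctions and partly reduces ERK phosphorylation. There is little evidence that those effects vanish in neat medium, and the need to dilute is unproven for other proteins or cells. Still, neat medium alone could lead you to discard a real contributor, and a few more wells will let you see for yourself.

Prepare media from equal numbers of cells, using several siRNAs and a non-silencing control, and verify depletion by ELISA. Assay them together, neat and at 1:20, with serum-free medium as the reference. Report the outcome at each strength.

If the neat media clearly differ, you have your evidence of a contribution. If only the diluted ones do, stay at that dilution and see whether recombinant protein, restored to the diluted control's concentration, brings the response back. If neither pair differs, try adjusting the dilution until the control gives a submaximal response, and turn to a neutralising antibody if there is still no gap.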